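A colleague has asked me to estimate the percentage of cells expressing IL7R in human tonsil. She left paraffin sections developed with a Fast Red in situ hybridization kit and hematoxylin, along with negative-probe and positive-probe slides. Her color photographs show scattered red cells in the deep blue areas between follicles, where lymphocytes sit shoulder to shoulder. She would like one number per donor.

Deep blue nuclei with almost no cytoplasm between them make a poor background for faint red dots. Her photographs may therefore show mostly the high expressers, and a percentage taken from them could be too low.

Fast Red also emits light, which gives me a second way to read her slides. Before rejecting any cell, I will capture matching brightfield and Cy3 views and align them. The color view supplies the boundaries, and the fluorescent view supplies the counts. Dots between two cells will stay unassigned.

I need the negative probe photographed at the same exposure so I can set a threshold excluding over 99% of its cells. The positive probe must confirm usable RNA, and I will check the green channel for autofluorescent objects.

I am extrapolating from limited observations in mouse marrow, so I cannot assume the size of the error in tonsil. Beside each donor's fluorescence-based percentage, I will give the proportion of those positive cells that brightfield failed to show.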